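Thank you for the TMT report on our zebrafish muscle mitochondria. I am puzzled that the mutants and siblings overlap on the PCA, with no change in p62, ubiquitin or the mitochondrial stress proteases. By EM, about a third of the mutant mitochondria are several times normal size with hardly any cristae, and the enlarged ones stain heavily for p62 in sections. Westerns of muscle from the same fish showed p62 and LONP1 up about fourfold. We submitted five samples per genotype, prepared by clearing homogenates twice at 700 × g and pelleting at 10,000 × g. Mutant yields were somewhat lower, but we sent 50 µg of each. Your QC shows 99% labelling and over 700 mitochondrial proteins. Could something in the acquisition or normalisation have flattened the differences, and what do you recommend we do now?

Most likely, the abnormal mitochondria were lost during preparation. Mitochondria that large can sediment with nuclei and myofibrils at 700 × g, leaving mainly normal ones for us to analyse. That fits your lower yields and whole-muscle westerns. Swollen mitochondria may also rupture during homogenisation, releasing LONP1.

Acquisition or normalisation is much less likely. TMT compresses ratios but should not erase a fourfold change, and normalisation would only hide a broadly uniform increase. Our QC cannot reveal a missing subpopulation.

I would first blot leftover submitted material for p62 and LONP1. Then prepare fresh muscle from both genotypes and blot equal proportions of the homogenate, all pellets and the final supernatant, adding VDAC.

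- If the mutant excess is in the 700 × g pellets, clearing removed it. EM of those pellets would confirm this.
- If LONP1 is in the final supernatant, suspect rupture and homogenise more gently.
- If the submitted samples show the increase, we should recheck channel assignments, interference and normalisation.

For the repeat, I recommend whole muscle lysed in SDS, again five samples per genotype at 50 µg, with high-pH fractionation for depth. Frozen tissue or lysate remaining from your westerns may suffice. If you need enrichment, try one gentler clearing spin at 200 to 300 × g and confirm that the enlarged mitochondria survive before submitting.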